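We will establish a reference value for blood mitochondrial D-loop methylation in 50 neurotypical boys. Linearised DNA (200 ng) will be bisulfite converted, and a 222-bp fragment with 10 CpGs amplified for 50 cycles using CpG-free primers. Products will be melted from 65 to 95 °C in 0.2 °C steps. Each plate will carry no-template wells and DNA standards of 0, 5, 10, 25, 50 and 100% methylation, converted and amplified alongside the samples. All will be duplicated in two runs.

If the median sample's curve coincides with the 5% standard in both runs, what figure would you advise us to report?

I'll first check whether template could run short. Roughly, 200 ng represents 30,000 cells, and at a hundred or more mitochondrial genomes each, that is several million copies. Even if conversion destroys 90% and only a tenth of the remainder enters each PCR, tens of thousands remain. A 5% fraction is then over a thousand molecules, so sampling noise is small.

Could amplification favour one form? Converted methylated and unmethylated templates differ at up to ten positions, and a 2% efficiency advantage over about 25 productive cycles would distort their ratio roughly 1.6-fold. The reaction will plateau well before cycle 50, so the last cycles add little. That bias would matter if I read methylation directly from product proportions, but the standards undergo the same conversion and amplification. A sample matching the 5% standard has experienced essentially the same distortion, and CpG-free primers further limit selection.

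Incomplete conversion could also mimic methylation. Bisulfite will not run out, since there are roughly hundreds of micromoles against about a tenth of a nanomole of cytosine. Access is the real concern for mitochondrial DNA, because closed circles reanneal readily, but you have linearised it. Ordinary nonconversion of roughly 1% or less is shared with the standards and falls well short of 5%. Substantial additional failure would also leave non-CpG cytosines intact and tend to alter the curve's shape, which argues against it when the curves coincide. The several degrees separating the two products are comfortably sampled by 0.2 °C steps.

I would report a median D-loop methylation of about 5%, described as a methylation-sensitive high-resolution melting estimate for this 222-bp, ten-CpG region, alongside the spread among the 50 boys. No further correction for PCR bias is needed. With neighbouring standards at 0 and 10%, I would avoid decimal places or claims about individual CpGs.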